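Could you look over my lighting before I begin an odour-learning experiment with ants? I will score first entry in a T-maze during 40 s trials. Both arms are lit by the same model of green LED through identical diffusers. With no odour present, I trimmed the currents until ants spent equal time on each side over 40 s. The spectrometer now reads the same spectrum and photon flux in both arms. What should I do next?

Keep those settings. Matching on time skews first entries when one light holds animals longer, because that light gets dimmed until fewer enter it. Your arms have the same spectrum and photon flux, so the lights offer no difference in holding power to trade against entries.

Go ahead with training and score first entry over 40 s as planned. Put the trained odour on the left for half the ants and on the right for the rest, clean the maze between runs, and give controls the same light exposure.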